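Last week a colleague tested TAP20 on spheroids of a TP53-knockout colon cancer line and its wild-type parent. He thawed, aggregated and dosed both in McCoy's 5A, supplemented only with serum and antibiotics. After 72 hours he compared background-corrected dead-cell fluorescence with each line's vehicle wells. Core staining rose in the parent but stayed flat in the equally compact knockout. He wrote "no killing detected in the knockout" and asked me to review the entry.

I agree with his reading. I would request a repeat with and without Y-27632 if that supplement had been present, because it can conceal core death from GCN2 inhibition. His cells never received it, so the ordinary vehicle comparison is sufficient.

Compact spheroids can respond in rich medium, and the killing seems to depend on TP53. Findings are mixed between labs, so he should check each new line, verifying drug activity by loss of starvation-induced ATF4. Glutamine withdrawal gives conflicting outcomes and would settle nothing. He can file the entry.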